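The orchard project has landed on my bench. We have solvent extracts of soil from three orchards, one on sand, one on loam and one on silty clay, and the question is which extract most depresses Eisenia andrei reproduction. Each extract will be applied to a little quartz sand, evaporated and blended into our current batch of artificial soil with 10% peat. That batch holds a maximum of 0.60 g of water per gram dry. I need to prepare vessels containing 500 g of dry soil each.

The main thing is to bring every vessel to the same 55% of maximum water holding capacity. That is 0.55 × 0.60 × 500 = 165 g of water, less whatever the soil already contains.

Do the three orchard textures change that? They would if the worms were living in those soils. Fine soil can be around −1,600 hPa at 60% of capacity, and I would then match matric potential near −40 hPa, or pF 1.6, which can take 65–80% in natural soils. But only the extracts reach my vessels. Every worm lives in one batch of artificial soil, so equal water content and packing give essentially equal suction, and the usual 40–60% suits that material. I don't need retention curves.

I'll let the solvent evaporate fully, blend in equal amounts of sand, add the water and record each vessel's weight. Untreated and solvent controls get the same handling. I'll replace lost water weekly and compare juvenile counts for each extract with the solvent control.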